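A microbial taxonomist naturally assumes that a grouping is sound if it survives resampling and a change of tree algorithm. But every run reads the same alignment of ribosomal gene sequences. Among close freshwater genera, a few misplaced bases can give the wrong name every time. Checks cannot expose a fault on which they all rest.

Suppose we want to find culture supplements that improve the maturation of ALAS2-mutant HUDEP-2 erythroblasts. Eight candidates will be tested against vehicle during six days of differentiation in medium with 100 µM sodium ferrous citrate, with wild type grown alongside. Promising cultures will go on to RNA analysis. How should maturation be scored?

The convenient score would be loss of CD71, confirmed by loss of CD49d. Both, however, rest on one assumption, that normal calibration holds in abnormal cells. The markers are like the two algorithms, and that calibration is their alignment. In heme-deficient, iron-loaded erythroblasts, both can decline while morphology remains less mature, for reasons still unproven. A supplement that worsened the metabolic defect might therefore score as a hit, and a helpful one be discarded.

An alignment can be rebuilt, but these markers have no known correction, so use a different readout. Rank candidates on blinded May-Grünwald-Giemsa cytospins, emphasizing small cells with condensed nuclei. Include 1 mM 5-aminolevulinic acid as a rescue control, which should raise heme and the share of mature forms. For RNA analysis, replace marker sorting with an earlier wild-type harvest, such as day 4.5, verified to be no more mature than the mutant sample.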